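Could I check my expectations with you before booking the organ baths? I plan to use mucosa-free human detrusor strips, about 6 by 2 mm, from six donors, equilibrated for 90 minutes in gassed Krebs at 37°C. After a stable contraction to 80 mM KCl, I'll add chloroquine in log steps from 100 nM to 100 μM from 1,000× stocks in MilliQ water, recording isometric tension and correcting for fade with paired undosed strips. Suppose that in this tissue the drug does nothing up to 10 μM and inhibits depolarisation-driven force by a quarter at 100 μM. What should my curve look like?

Let's start with what the method needs. Cumulative relaxation curves work best in tissue such as arterial rings, which hold a steady KCl plateau and are thin enough for drug to enter quickly. Detrusor tends to peak and then sag, so we could mistake fade for relaxation. But we are waiting for a stable contraction and following paired strips over the same period. If a control falls to 80% of its starting force and its dosed partner to 60%, we divide and recover 75%. Our strips are also thicker than a small artery's wall, so we should let each response level off, although removing the mucosa helps access.

Next, could the water itself relax the strip? Each addition is 0.1% of the bath volume, so four give us about 0.4%. That takes 80 mM KCl to roughly 79.7 mM, shifts the potassium equilibrium potential by about 0.1 mV and lowers osmolarity by around 1 mOsm/L. We would need a far larger change to lose a quarter of the force. Pipetting might cause a brief blip, but we add the same volume at every step, so it would not produce a sustained fall only at the top dose. The top stock is 100 mM, which is workable in water with the usual diphosphate salt.

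So let's draw fade-corrected active force against log concentration. We should see about 100% at 100 nM, 1 μM and 10 μM, then a drop to about 75% at 100 μM. Plotted as relaxation, that is zero, zero, zero and 25%. We get a flat line with a downturn at the last point and no lower plateau, so we cannot fit a meaningful IC50 or maximum effect, and can say only that half inhibition was not reached by 100 μM.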